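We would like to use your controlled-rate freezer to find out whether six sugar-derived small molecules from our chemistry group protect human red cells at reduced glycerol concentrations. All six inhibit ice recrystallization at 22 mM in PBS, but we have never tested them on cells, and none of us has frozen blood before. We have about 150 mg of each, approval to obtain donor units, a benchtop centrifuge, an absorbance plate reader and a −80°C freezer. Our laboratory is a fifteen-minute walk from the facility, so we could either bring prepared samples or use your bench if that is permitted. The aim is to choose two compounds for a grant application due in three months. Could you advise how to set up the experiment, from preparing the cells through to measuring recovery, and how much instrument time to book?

I would screen all six in 15% glycerol with slow cooling, which damages enough cells to reveal protection. Book four half-days, one for a pilot and one for each of three donors, and reserve two more for retesting and confirmation. Bring washed cells and solutions separately on wet ice and, subject to confirming bench access when you book, let them reach room temperature and mix them here. Some sugar derivatives can lower recovery if incubated cold or frozen immediately, possibly because they need warmth and time to enter cells.

First check that each compound dissolves at twice its test concentration in 30% (w/v) glycerol in buffered saline. Try final concentrations of 5, 22 and 55 mM. Two frozen samples and one unfrozen toxicity control per dose and donor, at 0.3 mL each, will use about 70 mg, assuming a molecular weight near 300.

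Use leukoreduced units of similar age, ideally under two weeks old. Wash the cells three times in saline (1,000 g, five minutes) and resuspend to about 40% hematocrit. Add an equal volume of the double-strength solution gradually, with mixing, then leave for ten minutes at room temperature. Stagger mixing and loading to keep that time equal, since longer exposure can also cost recovery. Include 15% glycerol alone, frozen and unfrozen, in every run, plus a 40% glycerol benchmark, added stepwise. That makes about 45 frozen vials, whose positions should be randomized.

Cool to −5°C, equilibrate for five minutes and seed each vial by touching its wall with forceps chilled in liquid nitrogen, since random nucleation adds scatter. Hold for five more minutes, cool at 1°C/min to −40°C, then carry the vials back buried in dry ice. Store at −80°C for a fixed period, such as 48 hours, and thaw in a 37°C bath until the ice just disappears.

Take an aliquot of the mixed suspension, spin the remainder, and read both suspension and supernatant at 540 nm in Drabkin's reagent (which contains cyanide, so keep it away from acid). After correcting for dilution, percent hemolysis is 100 × (1 − hematocrit as a fraction) × supernatant absorbance / total absorbance. Recovery is 100 minus that.

Run the pilot without compounds, comparing 10, 15 and 20% glycerol, and adopt whichever gives roughly 30 to 50% recovery. Rank compounds by their gain over each donor's own control, rejecting doses that lyse unfrozen cells. If several tie, warming to −20°C and recooling a few times may separate them. If fewer than two help, use the remaining material to compare 5, 10 and 30 minute incubations with matched glycerol controls, or try 110 mM where soluble, since a compound that harms at one dose may protect at a higher one.

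Finally, confirm your best two after removing glycerol through graded saline washes, starting hypertonic, because intact cells can still be fragile and going straight into isotonic saline bursts them. Allow six to eight weeks overall.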